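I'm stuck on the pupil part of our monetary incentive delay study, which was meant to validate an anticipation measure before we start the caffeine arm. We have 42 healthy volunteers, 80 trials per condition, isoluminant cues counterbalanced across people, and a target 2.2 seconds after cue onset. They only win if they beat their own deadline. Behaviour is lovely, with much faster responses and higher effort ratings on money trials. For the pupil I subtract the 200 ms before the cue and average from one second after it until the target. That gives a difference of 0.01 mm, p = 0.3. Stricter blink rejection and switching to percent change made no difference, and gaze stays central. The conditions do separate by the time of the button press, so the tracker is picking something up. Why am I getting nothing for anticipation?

Your average probably misses a late ramp, so try dilation rate. People tend to prepare just before a predictable target, and the pupil lags, so little size difference accumulates in your window. A speeded press comes only about 200 to 300 ms after the target, so separation by then points to preparation.

- Plot the cue-locked difference through the press. Divergence before about 2.4 seconds is too early to be a response to the target. Avoid locking to the press, since reaction times differ between conditions.

- Fit a line to each person's condition averages from about 1.5 to 2.5 seconds after the cue and compare slopes. Stop at 2.4 if the target could trigger a light reflex. This window is only a starting point, so first fix its start where the trace pooled over conditions begins its final rise. Check that the rise is roughly linear and the effect survives modest window changes.

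- Keep mean size at about 2.0 to 2.4 seconds as a secondary measure. If slopes match and separation only starts well after that, this design can't distinguish anticipation from response effort.

- Both analyses are exploratory because you've seen the data, so prespecify and confirm them in new participants before the caffeine arm.

If neither works, pilot a delay of 4 to 5 seconds in 10 to 15 people, with an unchanged display and fixed timing, since jitter may spread preparation out. Prespecify slope, plus size over the last second. If you must keep the short delay, omit the target on about 20% of trials in each condition, which lets anticipation unfold without a press.

Every version will include motor preparation, so describe the measure as incentive-related preparation. Keep baseline diameter as a separate outcome too, since caffeine may shift it.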